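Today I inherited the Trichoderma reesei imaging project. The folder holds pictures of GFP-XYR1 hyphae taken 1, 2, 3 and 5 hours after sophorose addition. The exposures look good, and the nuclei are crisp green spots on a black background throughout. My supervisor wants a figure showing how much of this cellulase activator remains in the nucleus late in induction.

First I need an anti-GFP Western from a repeat culture, frozen at each imaging time, that resolves full-length GFP-XYR1 from 27 kDa GFP. The tag can survive XYR1's destruction and seems to escape nuclei poorly in this fungus, so those crisp spots could contain ever less activator.

I'll load equally and divide the full-length signal by all GFP-specific bands combined. If that ratio sinks, I'll plot the loading-normalized full-length band, using nuclear fractions for the nuclear claim. Until then, my caption can only say that fluorescence persisted and XYR1 may have declined.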